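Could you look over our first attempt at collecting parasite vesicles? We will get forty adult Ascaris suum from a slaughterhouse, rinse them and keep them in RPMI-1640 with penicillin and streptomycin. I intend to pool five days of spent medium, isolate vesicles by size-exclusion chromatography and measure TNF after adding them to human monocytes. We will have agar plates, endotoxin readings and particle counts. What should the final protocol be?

The main change is to add ciprofloxacin and test every day's harvest for mycoplasma. These cultures need the drug to stay free of them, although that has only been reported in passing. Mycoplasma lack the wall that penicillin attacks and often tolerate streptomycin, while ciprofloxacin stops their DNA replication. Your plates and endotoxin assay would miss them, and your column would deliver them with the vesicles.

1. Make up 0.9% saline with ciprofloxacin at 10 µg/mL, penicillin at 200 U/mL, streptomycin at 200 µg/mL and amphotericin B at 1.25 µg/mL.
2. Wash the worms in it at 37 °C, four times for 15 minutes and then three times for one hour, renewing the solution each time. Nobody knows how much the washing contributes, so use it together with the medicated culture.
3. Culture in RPMI-1640 at 37 °C and 5% CO2 with all four drugs at half strength. Collect and replace the medium daily.
4. Finish after three days, since the worms start deteriorating on the fourth.
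5. Check each collection on agar and with a dedicated mycoplasma assay, such as an enzymatic luminescence kit with its controls. Keep the days apart until you have both results.
6. Withhold any mycoplasma-positive collection and confirm by PCR. Then try the whole regimen on fresh worms and retest.
7. Measure endotoxin in the finished vesicles, because some remains after this treatment.
8. Give the monocytes vesicles alone, vesicle-depleted fractions and worm-free medium processed in the same way. High doses of these preparations induce TNF even when mycoplasma tests are negative, and it is unknown whether vesicles or contaminants cause that.

If the daily assay is negative and its controls work, keep the protocol and continue testing. Load the column only with medium that has passed both checks.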